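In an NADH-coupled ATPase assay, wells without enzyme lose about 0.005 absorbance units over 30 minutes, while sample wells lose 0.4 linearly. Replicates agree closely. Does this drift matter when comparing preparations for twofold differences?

No, that drift is only about 1% of your sample signal and won't affect a twofold comparison. A loss that small is normal, typically from slow NADH breakdown or instrument drift.

Subtract the no-enzyme slope, normalize to the amount of enzyme in each well, and go ahead with the comparison.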